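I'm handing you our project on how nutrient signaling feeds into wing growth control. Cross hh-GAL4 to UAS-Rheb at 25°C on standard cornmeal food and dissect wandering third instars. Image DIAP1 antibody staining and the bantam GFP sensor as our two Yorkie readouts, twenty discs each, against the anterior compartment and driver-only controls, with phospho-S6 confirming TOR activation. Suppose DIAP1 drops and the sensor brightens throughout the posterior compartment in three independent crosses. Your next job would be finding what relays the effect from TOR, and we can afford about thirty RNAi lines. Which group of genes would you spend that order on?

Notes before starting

The sensor is repressed by bantam, so brighter GFP means less bantam. Together with lower DIAP1, that suggests Yorkie output falls when Rheb rises. This is the opposite of a simple model in which TOR promotes growth through Yorkie, and I need to account for that sign before ordering anything.

Could Rheb move both readouts without Yorkie? It increases translation and cell size, which could brighten any GFP, and DIAP1 is a short-lived protein that stress can deplete. That would take two separate effects, and a general increase in synthesis would not itself lower DIAP1. I favor a shared cause, but three crosses cannot exclude a systematic artifact. The driver also disturbs one hedgehog allele, though the driver-only discs cover that, and the anterior comparison covers food and staging.

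Rheb does more than drive growth. Sustained TORC1 and S6K activity feeds back on insulin signaling, lowering PI3K output and Akt activity. Phospho-S6 would look perfectly strong while that upstream pathway was being turned down. Since PI3K and PDK1 signaling can support Yorkie, this feedback predicts both observations, throughout the compartment, without any new connection being needed.

TOR also suppresses autophagy, which could alter turnover of Hippo regulators, but the direction is hard to predict, and knocking down Atg genes in cells where autophagy is already low would tell me little. Core Hippo knockdowns would raise Yorkie almost regardless of the relay, so apparent rescues there would be equally uninformative.

I'll spend the order on the S6K feedback and insulin signaling group, with about two lines each for S6k, raptor, rictor, Sin1, InR, chico, Lnk, Pi3K92E, Pi3K21B, Pten, Pdk1, Akt, foxo, sgg and wdb, scored with and without Rheb. I expect S6k or Pten knockdown to restore the readouts, and loss of the positive insulin components to mimic Rheb. Before paying, I'll check that diap1-lacZ also falls, since a translation artifact remains a risk. I put this route at somewhat better than even odds.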